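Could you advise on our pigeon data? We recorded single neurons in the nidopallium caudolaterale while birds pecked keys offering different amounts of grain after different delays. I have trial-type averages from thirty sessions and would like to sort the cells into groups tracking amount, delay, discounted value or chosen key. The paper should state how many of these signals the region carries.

Get that number from regression, adding variables while each explains at least another 5% of responses. Then cluster the centred, unit-length, mirrored responses by spherical k-means. For each variable subset, label responses by their nearest signed variable and score agreement with the clusters using adjusted mutual information. Report each size's winner.

The overall maximum tends to undercount. Discounted value correlates with amount and delay, and daily changes in patience probably merge their clusters further. The shortfall in pigeons is uncertain, so test recovery on simulated signals with your correlations, noise and drift.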